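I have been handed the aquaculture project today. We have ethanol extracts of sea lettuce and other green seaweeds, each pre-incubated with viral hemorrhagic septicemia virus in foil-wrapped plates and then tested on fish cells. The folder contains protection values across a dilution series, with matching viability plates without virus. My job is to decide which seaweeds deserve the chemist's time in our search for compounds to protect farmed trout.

Green tissue in alcohol, tested directly on an enveloped virus, is the combination that catches my eye. These extracts probably contain pheophorbide A from chlorophyll breakdown. One part per thousand could explain a strong hit, and I would overlook that by inspecting only major peaks. The foil does not rule it out. Since the worthwhile extracts probably contain it too, I need to know which protect better than their pigment predicts.

I will first measure it in every sample by HPLC at 650 nm with an authentic standard. Reports from other laboratories are mixed, so I must check its potency with our virus, fish cells and lighting. That means three independent runs of up to twenty concentrations, closely spaced where the response climbs. I will fit P(c) = c^h / (EC50^h + c^h), with P as fractional protection, EC50 as the midpoint and h as the slope. If it is inactive at our levels, correction adds little.

Otherwise, I multiply each dose by its pigment mass fraction to get c, and subtract P(c) from observed protection. I want this excess at the lowest strongly protective dose in a dose-dependent series, diluting further if the prediction approaches 100%. The viability plates should expose toxicity or stimulated metabolism.

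My shortlist requires over 80% protection and a significantly positive excess, allowing for error in both terms. I will assume ten percentage points of noise until our controls refine that. Pigment-free samples must beat zero plus noise. Larger excess wins, and lower effective dose settles ties.

The chemist can then partition the leaders between ethyl acetate and water. We will recalculate for both phases and later fractions, seek LC-MS features enriched where there is excess relative to inactive neighbors, and test those compounds pure. I cannot promise novelty, since tannins, other chlorophyll derivatives or synergy could explain the remainder.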